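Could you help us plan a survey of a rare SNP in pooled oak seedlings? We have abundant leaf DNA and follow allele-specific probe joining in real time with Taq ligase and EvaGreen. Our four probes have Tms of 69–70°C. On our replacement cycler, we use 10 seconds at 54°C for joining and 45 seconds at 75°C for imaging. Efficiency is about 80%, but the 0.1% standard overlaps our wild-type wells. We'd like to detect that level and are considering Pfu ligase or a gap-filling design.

Cut the imaging hold to the shortest time your new cycler can read consistently. Try 30 seconds and then 15, keeping 45 for comparison. Ligation seems to continue during imaging, even several degrees above the probes' calculated Tms, and the resulting false products multiply and bring wild-type wells up early. As little as ten surplus seconds may raise both your detection and quantification limits about threefold. Efficiency can stay at 80% throughout, so it offers no reassurance.

Then work through the following steps.

1. Trim one of the two neighbouring probes on each strand until its Tm is 65–67°C, so that it lets go more readily during imaging. Leave the others alone, and check that the ligated product's Tm remains at least 10°C above the probes'.

2. Standardise the template by running the locus PCR to plateau. Add exonuclease I and phosphatase, heat-inactivate after digestion, and make a 100- to 400-fold dilution. Keep the ligation mix cold until cycling.

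3. Reduce the 54°C step to about 6 seconds.

4. Melt the product and choose the warmest imaging temperature at which it remains double-stranded. Compare a degree either side, watching replicate scatter.

5. Give every candidate programme a frequency series and roughly 25 wild-type oak samples. Fit the series as Ct = a + b × log10(frequency). Put the wild-type mean m and standard deviation s into 10^((m − k × s − a)/b), taking k as 3 to detect and 10 to quantify. Pick the programme that minimises these limits, and recalculate them from fresh runs whenever timing changes.

6. Verify accuracy with genomic DNA mixed in known proportions. On log scales, estimated against true frequency should have a slope of about one and an intercept of about zero.

Postpone the chemistry changes. Neither is a dependable route to better detection, and gap filling can cost considerable efficiency. This advice has been tested only narrowly, and the explanation is an inference, so rely on step 5 to show how much your SNP benefits.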